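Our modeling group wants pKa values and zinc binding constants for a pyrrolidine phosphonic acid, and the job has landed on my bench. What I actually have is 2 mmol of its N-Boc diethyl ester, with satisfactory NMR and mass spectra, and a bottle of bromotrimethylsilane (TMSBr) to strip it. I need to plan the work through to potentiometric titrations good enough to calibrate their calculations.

I should deprotect with both 3-mercaptopropyl silica and triethylamine in the flask. Otherwise, ethyl bromide from the esters can ethylate the liberated nitrogen, even without base at room temperature. That second ligand would probably survive desalting and bias my fitted constants.

Support for this remedy comes only from piperidines, so I will start with 0.25 mmol. That takes silica carrying 1.0 mmol of thiol and 1.0 mmol of triethylamine, slurried in dry acetonitrile under nitrogen. I will add 2.0 mmol of TMSBr dropwise at 0 °C and stir at room temperature until LC-MS shows full deprotection. After filtering and evaporating, I will hydrolyze for an hour in aqueous methanol, including aqueous methanol washings of the silica.

Ion exchange must be thorough, since triethylammonium both titrates and imitates an N-ethyl group by NMR. One phosphorus peak will not prove purity, so I will look for material 28 mass units heavier and an ethyl methylene near 3.2 ppm. If both are absent, I can scale up and titrate.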